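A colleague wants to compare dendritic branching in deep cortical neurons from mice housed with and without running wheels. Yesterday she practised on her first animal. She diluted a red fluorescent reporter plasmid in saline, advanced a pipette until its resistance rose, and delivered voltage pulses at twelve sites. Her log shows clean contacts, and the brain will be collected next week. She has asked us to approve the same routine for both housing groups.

Most people would start with saline too, and take clean contacts as a sign that all is well. However, in mouse cortex, saline and artificial cerebrospinal fluid can allow normal detection while labelling essentially nothing. She could finish both groups with no dendrites to compare.

Before continuing, she should switch to 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. She should add 50–300 ng/µl plasmid and fluorescent dye, then filter.

She should also stop at an 8–10% resistance rise, release pressure without suction and listen for 1–2 minutes. Silent contacts should receive single 2–5 ms pulses of 10–200 nA and be abandoned if they never spike. For confirmed neurons, she can start near −12 V, using 0.5–2 ms pulses at 50 Hz for one second.

She should budget roughly two labelled cells per twelve penetrations, before tracing losses. Support for the switch is limited, so approval should wait until two or three pilot brains, perfused after 4–7 days, show labelled cells at logged sites.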